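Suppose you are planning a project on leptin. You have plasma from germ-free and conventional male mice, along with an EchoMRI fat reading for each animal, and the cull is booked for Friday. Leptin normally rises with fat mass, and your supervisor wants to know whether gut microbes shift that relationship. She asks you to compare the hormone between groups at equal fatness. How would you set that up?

Get dissected fat weights on Friday. Have one person remove the caeca, then a blinded partner weigh the interscapular brown, inguinal and visceral depots. Fit leptin = intercept + group effect + slope × summed depot mass.

Why bother? The scanner erratically counts the swollen germ-free caecum as fat, which could manufacture an apparent leptin deficit. Correcting body weight leaves that reading untouched, and rescanning without the caecum can push conventional readings upwards. The evidence is narrow, so plot your scans against depot weights and see whether the germ-free points sit higher.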